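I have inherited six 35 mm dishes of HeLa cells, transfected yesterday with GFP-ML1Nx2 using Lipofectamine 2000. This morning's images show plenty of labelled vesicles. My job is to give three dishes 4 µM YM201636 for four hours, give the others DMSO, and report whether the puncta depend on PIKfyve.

What would surviving puncta mean? The probe's specificity is disputed, so I would be tempted to blame it. But these dishes contain transfection reagent, which can precipitate YM201636, and one medium change leaves residue. I could simply be underdosing. Nothing shows that waiting overnight helps.

So I will **wash each dish at least three times first**, rocking it with 2 mL of warm, drug-free complete medium and never letting it dry. That means warming at least 8 mL per dish, including treatment. I will dilute the drug in unused medium and start the four hours when it goes on.

Could I just rely on seeing vacuoles? No, because mild vacuolation appears at 100 nM, a fortieth of my dose. I will search for crystals after dosing and before imaging, using the DMSO dishes as reference, and set up identically washed and dosed mock-transfected and untransfected cells. Crystals or weaker mock vacuolation would mean repeating with extra washes before increasing the concentration.

Those checks matter because the warning comes from a bench observation, and the amount lost is unknown.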